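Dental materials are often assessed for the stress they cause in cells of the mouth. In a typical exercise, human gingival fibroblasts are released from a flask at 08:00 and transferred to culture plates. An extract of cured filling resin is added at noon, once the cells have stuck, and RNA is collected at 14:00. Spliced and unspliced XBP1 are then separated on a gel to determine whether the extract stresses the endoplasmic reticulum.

Move the seeding to at least 24 hours before exposure. Spreading after passage can itself trigger splicing, even without trypsin. In mouse MC3T3-E1 cells, this peaks near six hours, just when this exercise harvests, and fades by 24 hours. A vehicle control reveals that background, but a mild resin effect may still be masked. Because the response is not established for gingival fibroblasts, sample untreated wells at 3, 6, 9 and 24 hours. Add extract only once spliced/(spliced + unspliced) has settled to the level in subconfluent cells undisturbed for two days.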